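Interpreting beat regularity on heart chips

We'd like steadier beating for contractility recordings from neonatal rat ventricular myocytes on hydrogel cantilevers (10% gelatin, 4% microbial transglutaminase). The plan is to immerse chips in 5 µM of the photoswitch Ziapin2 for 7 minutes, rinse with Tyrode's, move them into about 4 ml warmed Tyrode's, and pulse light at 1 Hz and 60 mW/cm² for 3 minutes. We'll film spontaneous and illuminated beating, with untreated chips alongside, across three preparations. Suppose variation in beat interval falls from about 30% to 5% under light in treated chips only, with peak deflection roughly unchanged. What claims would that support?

We have two comparisons on the board: each chip before and during illumination, and treated against untreated chips under the same light. Ziapin2 sits in the membrane and perturbs its voltage when switched by blue light, so periodic pulses have a plausible way to steady an irregular rhythm.

Could we be seeing warming instead, perhaps from dye retained in the gelatin? Even continuous light would deliver only about 11 J/cm² in three minutes. If a square centimetre absorbed all of it, our 4 ml bath would warm by roughly 0.6 °C. Pulsing and weak absorption make the real figure much smaller, and a thin wet gel sheds heat quickly. That might nudge the rate, but it is unlikely to cut variability sixfold. Settling after transfer is shared by the untreated chips, so that doesn't explain it either.

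Could the flashes fool the tracking into reporting a regular beat? We would expect that on untreated chips too, and an optical artefact would be unlikely to reproduce the size of the spontaneous deflections.

We should also ask whether steadier beating leaves contractility undisturbed. Force depends on rate, and both recordings on a treated chip include the dye. Unchanged deflection argues against substantial acute harm from illumination, while comparing treated and untreated chips in the dark tells us about loading itself. Neither issue undermines the timing result.

We can therefore claim that Ziapin2 plus 1 Hz light makes beating markedly more regular, reducing interval variation from about 30% to 5%, with peak deflection roughly preserved over the three-minute recording. That supports using it for short contractility measurements. Optical pacing is the likeliest explanation, and we can call it one-to-one capture if the same videos show one beat per flash at a steady delay. Longer recordings and repeated use would need their own test.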